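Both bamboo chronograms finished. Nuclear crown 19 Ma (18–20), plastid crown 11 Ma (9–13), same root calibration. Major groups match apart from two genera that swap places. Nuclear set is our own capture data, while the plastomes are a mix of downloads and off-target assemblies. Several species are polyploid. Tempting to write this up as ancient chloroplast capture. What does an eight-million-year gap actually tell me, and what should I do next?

By itself, the gap tells you that the two datasets disagree as you've processed and dated them. Capture could make the plastid crown younger, but it would need to have replaced plastids across the deepest split, and two swapped genera don't establish that.

I'd work through these explanations first:

- Clock misfit is my leading suspect, because plastid rates are slow in woody bamboos relative to herbaceous bamboos and many other grasses. Compare undated root-to-tip lengths, then redate matched taxa under different relaxed clocks, adding an internal calibration if defensible. For Bayesian dates, also run without data to see what the priors impose.
- Polyploidy can inflate the nuclear age, because mixed homeologues date the split between parental lineages. Flag extra copies with HybPiper, then redate using diploids or separate subgenomes. Ancestral polymorphism also pushes concatenated dates older, and that narrow interval omits such errors.
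- Mixed plastome sources can distort branches or placements. Check vouchers, mask sites below roughly tenfold coverage, keep one inverted repeat, and see whether odd branches track data source.
- Alignment and filtering can change relative branch lengths, so with only a root calibration, either age might move well outside its interval while relationships hold. Redate each dataset with a second alignment method (codon-aware for coding genes) and looser and stricter sample completeness cutoffs, keeping the taxa that define the crown and root.

Start with the root-to-tip comparison, since it takes minutes. Then test the two genera separately using gene tree concordance, coalescent simulations and D-statistics. Well-supported plastid conflict beyond what lineage sorting predicts would justify proposing capture, though allopolyploidy could also produce it. Otherwise, report both ages with their ranges across analyses, calling the gap cytonuclear discordance only if it persists.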